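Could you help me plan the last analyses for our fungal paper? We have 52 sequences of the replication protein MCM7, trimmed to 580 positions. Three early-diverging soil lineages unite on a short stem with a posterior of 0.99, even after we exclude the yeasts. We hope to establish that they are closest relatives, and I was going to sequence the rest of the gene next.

Hold the sequencing, since extra sites can strengthen a bias. Your lineages might be slow leftovers, alike by ancestral retention after their quicker relatives attracted each other.

Start by setting the tree aside and counting each fungus's unique residues in near-invariant columns. Next, run parsimony with each of 100 random sequences, noting which branches capture them. Strip out those capturing at least 5%, and repeat both measurements over some four passes to uncover milder divergence. If your three persistently score lowest, describe the relationship as possible but inseparable from artifact, and search for shared introns.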